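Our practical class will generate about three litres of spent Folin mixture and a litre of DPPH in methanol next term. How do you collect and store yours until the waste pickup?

I'd collect them as two separate hazardous waste streams, since one is alkaline and aqueous and the other is a flammable, toxic solvent.

For the Folin mixture, use a 5 L HDPE jerrican. It contains molybdenum and tungsten compounds, so neutralising it doesn't make it suitable for the sink. The main storage problem is carbon dioxide, released when the carbonate meets acid, including leftover Folin reagent. Collect unused reagent separately, let each session's waste finish any fizzing in the fume hood before adding it, and fit a vented cap. Store it in a tray away from acids.

For the DPPH, a 2.5 L safety-coated glass Winchester or an HDPE solvent waste container is fine. An empty methanol bottle works well once relabelled. Keep it tightly capped in a tray in the flammables cabinet, away from oxidisers. It normally goes as non-halogenated solvent waste, so you may be able to add it to your department's existing stream. There's no need to quench the DPPH at assay concentrations.

Label both before the first addition with the full chemical names, approximate concentrations, hazards, start date and your name. Include any solvent from the students' extracts on the Folin label, as it can change the classification. Stop filling at about 80%, and ask your waste officer about local storage time limits when you book the pickup.

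During the class, put a small, colour-coded collection bottle and funnel for each stream in the fume hood, and have a demonstrator transfer the contents afterwards, wearing goggles and gloves. That way, a student's mistake only affects one small bottle. Set out a lined tub for contaminated tips and cuvettes too.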